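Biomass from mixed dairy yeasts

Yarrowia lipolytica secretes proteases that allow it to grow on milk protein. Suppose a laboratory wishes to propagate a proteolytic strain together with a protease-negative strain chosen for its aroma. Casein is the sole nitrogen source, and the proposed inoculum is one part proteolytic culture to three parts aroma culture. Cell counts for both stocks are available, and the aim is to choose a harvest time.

Establish that the blend can reach a useful yield before scheduling its harvest. Extra time may not compensate for scarce producers, because their neighbours consume the peptides needed to build more enzyme-secreting cells.

First confirm that the aroma strain cannot grow alone in the medium. Then multiply each stock's density by the volume added, and calculate f = non-producer cells / all cells. Equally dense stocks give 0.75 here. Separating the strains with a permeable membrane leaves them sharing nutrients, so both compartments would still count.

As a rough guide, Bacillus on protein may lose most of its yield at 0.5 and show no measurable growth at 0.8. These values may not transfer. Findings vary by organism, and some fungal mixtures match or surpass pure producers.

Therefore test f = 0, 0.25, 0.5 and 0.75 at several casein concentrations in identical flasks. Include the same producer inocula without partners, and controls with directly usable nitrogen. Follow every blend to its own plateau, recording biomass and final strain proportions. A delayed blend needs a later harvest, whereas a low plateau calls for more producers.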